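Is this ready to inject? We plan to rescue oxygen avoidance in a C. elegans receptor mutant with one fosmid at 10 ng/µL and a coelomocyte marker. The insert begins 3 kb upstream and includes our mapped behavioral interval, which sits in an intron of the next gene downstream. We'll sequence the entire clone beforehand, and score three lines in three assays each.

A rearranged clone is the common fear, and your sequencing will catch that.

My hesitation is that you have judged the insert complete because it contains the mapped region. That region shows where two strains differ, while regulatory DNA common to both could be anywhere around the gene. With one apparent control element already inside a neighbor, I wouldn't trust 3 kb to cover the other side. You could get nine negative assays and wrongly abandon the receptor.

Covering the interval doesn't ensure rescue. For exp-1 social behavior, single fosmids fall short while an overlapping pair of about 70 kb works, probably through distant enhancers or resistance to silencing. Your locus may need less, but I would change the first injection. Use overlapping fosmids extending 25–40 kb in each direction and containing the whole neighboring gene, each at 10 ng/µL. Run each alone too, with marker-only controls. If just the combination rescues, check that disrupting the receptor abolishes the effect, and trim inward from both ends.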